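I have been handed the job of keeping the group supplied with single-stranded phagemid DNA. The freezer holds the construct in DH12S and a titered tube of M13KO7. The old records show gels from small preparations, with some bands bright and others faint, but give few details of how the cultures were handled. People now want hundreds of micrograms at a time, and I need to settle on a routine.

My instinct is to infect a starter and let growth do the work. But that assumes daughter cells keep secreting, and with this pair the yield follows the cells infected at the beginning. Diluting them, whether two hours later or the next morning, could leave me nothing. Infecting at OD600 0.05–0.1 would also give several times less than waiting for 0.6. So I need all my cells grown before I open the helper.

I will start with 200 mL of 2xYT plus the phagemid antibiotic in a baffled 2 L flask, at 37 °C and 225 rpm. Greater demand will mean extra flasks, to preserve aeration.

At OD600 0.6, I will add helper at MOI 3–5. Multiplying MOI by OD600, 8 × 10⁸ and the milliliters gives roughly 3–5 × 10¹¹ pfu. Going higher is pointless once almost everything is infected. The flask then gets 30 minutes standing, 90 minutes shaking, kanamycin to 75 µg/mL, and a night on the shaker with no fresh medium.

Before committing a column, I want to see a strong band on 0.7% agarose. For that, I will treat the particles from 1 mL with 100 µg of proteinase K in 50 µL of TE and 0.1% SDS, for an hour at 42 °C.

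Next I will spin out the cells, filter the supernatant, and chill it at 4 °C for an hour or more with 0.2 volumes of 30% PEG-8000 in 3 M NaCl. The particle pellet gets 20 minutes at 70 °C in 2% SDS, then plasmid-kit neutralization buffer and a clearing spin. I will finish on an anion-exchange column rated for a yield that may top 300 µg, aiming for A260/A280 around 1.8.

Labs disagree about these effects, and nobody has pinned down a safe dilution. My first task is therefore a small gel comparison of low and high infection densities at one MOI, each diluted and undiluted.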